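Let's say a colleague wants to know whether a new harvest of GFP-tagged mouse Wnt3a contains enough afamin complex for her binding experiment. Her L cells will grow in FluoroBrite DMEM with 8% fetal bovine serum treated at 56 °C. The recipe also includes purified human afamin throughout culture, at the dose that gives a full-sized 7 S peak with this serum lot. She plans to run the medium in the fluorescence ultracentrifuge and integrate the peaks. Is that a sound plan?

Yes, it is. You will remember when heated serum causes trouble. It supplies too little functional afamin, so the cells' tagged Wnt3a ends up less often in the carrier complex and mostly in large assemblies. But look at her recipe. Purified afamin is there while the cells are secreting, at a dose that restores the complex. The shortage has already been made good, so she can keep her serum and carry on.

Let's walk through her day. She harvests the medium and spins out the cells. She does the same for nonexpressing cells grown in the same recipe, as she would for any run. She adds no detergent and does not concentrate anything, because she wants to see the forms as they are in the medium. Then she lets the rotor settle at 20 °C and runs at 42,000 rpm, recording fluorescence.

Next she fits a c(s) distribution. Medium is a little denser and more viscous than water, so she measures its density, ρ, and viscosity, η, and converts the axis: s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). The v̄ is the partial specific volume, and the little w means water at 20 °C.

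Now, what is she looking at? A peak around 4.2 S that also appears in the control is background, however much it resembles a monomer. The peak around 7.0 S is her afamin complex. Anything from roughly 9.6 S upward is high-molecular-weight Wnt3a. Seeing some of that does not mean the batch has spoiled, since it is a normal form that can signal.

Finally, she divides the 7.0 S area by the total Wnt3a area and multiplies by the Wnt3a concentration of the harvest. That gives her the concentration of Wnt3a in the complex. If it meets the needs of her binding experiment, she goes ahead with that batch.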